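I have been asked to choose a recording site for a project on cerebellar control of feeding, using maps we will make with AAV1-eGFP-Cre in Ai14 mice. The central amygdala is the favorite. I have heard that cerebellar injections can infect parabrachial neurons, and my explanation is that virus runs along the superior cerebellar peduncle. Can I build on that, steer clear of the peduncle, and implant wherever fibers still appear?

The stray infection is known in this preparation, but flow along the peduncle is only a possible route. Small dorsal injections are workable without being demonstrably better, and they can miss real targets. Since a trace of Cre activates Ai14, avoiding the peduncle cannot certify the remaining fibers. They could come from directly infected parabrachial cells or from a real two-step cerebellar pathway.

I therefore need evidence that holds whatever the route. I will co-inject a Cre-independent, non-transsynaptic marker in a separate color and inspect the whole ipsilateral parabrachial nucleus and its targets. Marked parabrachial cell bodies would suggest leakage or retrograde uptake, while finding none would still allow trace infection. I will try excluding substantially infected animals to see whether the amygdala fibers persist.

Above all, I need retrograde tracing from the amygdala to the proposed relay, and from that relay to the cerebellar nuclei. Our first electrodes will go into an established target, the zona incerta, and amygdala implants will wait for that confirmation.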